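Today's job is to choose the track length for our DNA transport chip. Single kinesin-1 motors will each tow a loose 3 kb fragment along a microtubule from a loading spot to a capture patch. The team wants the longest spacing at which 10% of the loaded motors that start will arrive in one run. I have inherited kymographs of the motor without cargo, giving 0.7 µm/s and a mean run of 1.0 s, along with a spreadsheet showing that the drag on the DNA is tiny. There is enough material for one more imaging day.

Measured run durations include any detachments that are repaired too quickly to see. A 3 kb fragment diffuses about ten times more slowly than the bare motor, so a motor that lets go stays nearby and has more opportunity to rebind. Those merged runs deliver DNA just as well. The spreadsheet is right about drag, but the bare duration could still make me underestimate our range.

The arriving fraction at spacing L is exp(−L/(vτ)), so 10% arrival means L = 2.3vτ. The bare value gives 1.6 µm. Allowing for runs about 1.5 times as long gives 2.4 µm, which is my provisional answer. That factor has thin support and may depend on salt, so I will spend the imaging day measuring it in the chip buffer.

1. I will choose long microtubules, long movies and gentle illumination, enough to follow the tail if the mean doubles to 2 s.

2. I will label the DNA in a second color and score loaded motors separately, with unloaded motors in the same field as controls. A pooled mean could mostly describe motors that deliver nothing.

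3. I will fit both groups above the same minimum duration and bootstrap the ratio of their means.

4. I will interpret it with τ_cargo = τ_bare/(1 − p), where p is the chance that cargo turns an escape into an unseen rebinding. This requires brief gaps and an unchanged intrinsic detachment rate. Merged runs stay exponential, so my arrival formula still holds, but the histogram's shape cannot reveal the mechanism.

5. I will confirm that speed is unchanged and that DNA alone does not bind the tracks. A higher-salt chamber should lower the ratio if rebinding is the explanation.

The final spacing will come from the measured τ_cargo. If we later anchor the DNA so that it comes under tension, I cannot carry this gain over, because recoil would pull each detached motor backward.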